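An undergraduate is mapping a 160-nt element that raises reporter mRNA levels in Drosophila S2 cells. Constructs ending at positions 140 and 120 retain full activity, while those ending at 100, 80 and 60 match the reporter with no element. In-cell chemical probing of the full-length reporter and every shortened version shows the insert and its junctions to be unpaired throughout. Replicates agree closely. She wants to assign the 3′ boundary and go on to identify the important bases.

Question 1. When can a run of inactive truncations mislead, and does that apply here?

Answer. It can mislead when the cuts leave part of a dispensable structure that mispairs with the functional core. Deeper cuts that remove the whole structure may then restore activity. Here, probing shows that the insert and its junctions are unpaired in every construct, including the inactive ones. There is no partly removed structure and no mispaired core, so the ordinary reading is appropriate. She has no reason to build another series in search of recovery.

Question 2. Where should she place the boundary?

Answer. She calculates retained activity as (construct − no element)/(full length − no element) and chooses a cutoff from the scatter of her controls. The shortest reproducibly active construct ends at 120, supported by its active neighbor at 140. Positions 121–160 are therefore dispensable in this reporter, and the boundary lies between 100 and 120. She should use 120 as the working end. A few cuts within that interval will refine it if she needs more precision.

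Question 3. How does she get from that boundary to the important bases?

Answer. She first trims from the 5′ end and scores those constructs in the same way. Next she combines the two trims, because ends that are separately dispensable may be substituting for each other. She then confirms that the short fragment uses the original pathway. If it protects against a particular decay route, inhibiting that route should raise the unprotected RNA while leaving the protected RNA unchanged.

She can then mutate the core, including positions 101–120. Internal deletions should be compared with scrambled replacements of equal length and with constructs whose length is restored at either end. Rescue would point to length or spacing rather than particular bases. Finally, she tests the core and the full element at another position, retaining flanking sequence for any move until the core proves sufficient there.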